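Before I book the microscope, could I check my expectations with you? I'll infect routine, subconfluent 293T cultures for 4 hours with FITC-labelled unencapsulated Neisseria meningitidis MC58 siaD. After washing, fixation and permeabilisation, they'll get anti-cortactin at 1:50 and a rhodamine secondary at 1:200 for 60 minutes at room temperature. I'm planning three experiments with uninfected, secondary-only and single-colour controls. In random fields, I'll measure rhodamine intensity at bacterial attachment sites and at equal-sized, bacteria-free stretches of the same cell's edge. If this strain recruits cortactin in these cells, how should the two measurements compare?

Recruitment means cortactin gathers in the actin-rich membrane structures under and around attached bacteria, so it should raise the local rhodamine signal. The thing I'd wonder about is that cortactin already favours the cell periphery, especially ruffles, so an attachment site could look bright simply for being at the edge. But you're comparing it with equal-sized stretches of the same cell's edge, which share that baseline as well as the cell's expression level and staining. An occasional bright ruffle will add scatter, but across random fields it shouldn't erase a consistent local accumulation. Your single-colour and secondary-only controls will also show whether FITC bleed-through or stray secondary binding contributes.

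I'd subtract background, calculate the attachment-to-edge ratio for each cell, and summarise it separately for each of the three experiments. The size of the increase is hard to predict, and not every bacterium will be recruiting at the moment of fixation.

Rhodamine intensity should be higher on average at attachment sites, giving a ratio above one, often visible as patches or rings around the bacteria.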